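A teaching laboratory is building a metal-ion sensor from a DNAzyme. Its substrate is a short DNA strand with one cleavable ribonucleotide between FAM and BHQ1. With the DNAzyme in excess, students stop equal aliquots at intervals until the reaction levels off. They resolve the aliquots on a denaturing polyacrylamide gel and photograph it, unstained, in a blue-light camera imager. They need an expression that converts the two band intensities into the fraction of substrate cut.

Each band's signal is its molar amount multiplied by its brightness per mole in the gel. For n moles with fraction x cleaved, the background-subtracted signals are S = a × n × (1 − x) for substrate and P = b × n × x for product. Defining f = b/a and eliminating n gives

x = P/(P + f × S).

A FRET distance calculation predicts a large f. Yet BHQ1 can lose most of its quenching during the run, whichever instrument records the image, and f can fall below two. The predicted value would then greatly underestimate x. Chemical modification is the suspected cause, and its extent across probes is uncertain, so f must come from the bands.

For first-order cleavage, fit both signals with one shared k:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt).

Substrate signal falls from S0 to the plateau C, and those same molecules produce Pmax. Hence f = Pmax/(S0 − C).

Finally, P + f × S equals b × n, so it should be constant across the lanes.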